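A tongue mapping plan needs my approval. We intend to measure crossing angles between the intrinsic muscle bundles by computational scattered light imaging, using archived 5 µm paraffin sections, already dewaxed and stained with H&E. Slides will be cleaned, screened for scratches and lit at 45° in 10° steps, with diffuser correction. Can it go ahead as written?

Old slides invite worries about dust and damaged glass, but cleaning and screening cover those. I also notice that the embedding medium is gone, and changing what surrounds a fiber can weaken the refractive index contrast that makes it scatter. In brain, dewaxing costs the gray matter its orientations, probably for that reason, and staining is an incomplete cure.

For that to hurt us, our target would have to depend on wax to rise above the noise. We're measuring muscle bundles, for which preparation stage matters much less and archived stained slides are usable as they stand. Recutting would spend tissue needlessly.

I'll approve it. We'll image the full rotation at constant exposure and read crossings from pixels with multiple peak pairs.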